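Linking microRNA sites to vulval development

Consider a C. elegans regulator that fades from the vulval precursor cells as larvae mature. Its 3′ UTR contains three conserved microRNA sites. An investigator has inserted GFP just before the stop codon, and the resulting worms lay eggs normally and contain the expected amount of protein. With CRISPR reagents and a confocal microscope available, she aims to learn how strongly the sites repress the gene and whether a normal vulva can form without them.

These two aims call for different strains. Fluorescence reports the amount of a protein, whereas development responds to its total activity. If GFP modestly reduces activity per molecule, the knock-in can look normal and also tolerate an increase that would be harmful with native protein. Editing only that strain would give a false negative.

Begin, therefore, by making every edit in both tagged and untagged worms, retaining both parents. Inject each strain, since crosses cannot practically separate such close changes. Delete the sites individually and in combination to expose redundancy. Leave the remaining UTR intact, as it may contain elements that promote expression.

Next, image the tagged lines at a matched stage and in matched cells:

Fold derepression = (mutant fluorescence − background) / (tagged parent fluorescence − background).

Use RT-qPCR to verify that each edit has a similar effect on mRNA in the two backgrounds.

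Try several temperatures before settling on scoring conditions, because severity can vary with temperature. Then grade vulval defects in all lines together. The untagged lines determine the biological conclusion. Weaker defects in tagged worms with comparable derepression suggest that GFP interferes. Assaying a direct target in the two parents provides a separate test of fusion activity.

A site whose loss seems harmless may be backed up by another repressor. Remove that repressor and ask whether the site deletion worsens its mutant phenotype. Such strains may die, so carry them with a rescuing array and examine offspring that have lost it.

Finally, accept the tagged strain for phenotyping only if a moderate allele behaves alike in both backgrounds. Extreme overexpression can overwhelm a small loss of activity and conceal the difference. Evidence for masking is limited to a single fusion, so neither its frequency nor the benefit of shrinking or moving the tag is established.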